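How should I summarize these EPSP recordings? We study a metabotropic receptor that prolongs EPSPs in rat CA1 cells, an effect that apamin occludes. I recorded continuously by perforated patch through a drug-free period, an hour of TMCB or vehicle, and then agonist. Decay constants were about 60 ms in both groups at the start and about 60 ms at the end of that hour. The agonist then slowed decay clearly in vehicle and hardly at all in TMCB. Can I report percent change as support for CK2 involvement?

Yes, percent change is appropriate here. It misleads when a CK2 inhibitor has already prolonged the EPSP, which these drugs can do independently of SK channels. The agonist then has little room to act, and normalization makes that look like a block. Your cells were at about 60 ms both before and after TMCB, matching vehicle, so they met the agonist with the same room to slow. Go ahead with the usual analysis.

1. Average sweeps over equal windows just before agonist and after its effect has settled. Use the same timing and recording-quality criteria in both groups.
2. Fit the decay over the same portion of every averaged response, and inspect the fits.
3. For each cell, calculate percent change as 100 × (τ_agonist − τ_before)/τ_before, taking τ_before from the end of the treatment hour.
4. Compare TMCB directly with vehicle, and give the difference with its confidence interval. A significant response in one group and a nonsignificant one in the other is not itself a test of that difference. Account for cells that came from the same animal.
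5. Plot individual time constants in milliseconds for all three periods beside the percentages. Labs have had mixed results with CK2 inhibitors, so readers will want to see your steady baseline, and you should check it again if you change the compound or preparation.
6. State that TMCB reduced the agonist's effect without altering baseline decay, which supports a role for CK2.

Keep that wording at the level of support, as you would for any result resting on one kinase inhibitor. Your apamin occlusion supplies the link to SK channels, and some receptors do signal through CK2, so this is a reasonable reading of your recordings.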